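A procedure aimed at a whole population usually misses some members, which are then misread.

In developing mouse cortex, small tracer injections meant to mark neurons projecting to lower brain regions miss the earliest-born group. Assigning every untraced neuron to the class that projects within the forebrain can then reverse the apparent order of their births.

In cultures given several premixed plasmids, many cells express one without expressing the rest, for unknown reasons. Treating them all as complete understates the output per cell. The mechanisms need not be alike, since both errors come from assuming coverage.

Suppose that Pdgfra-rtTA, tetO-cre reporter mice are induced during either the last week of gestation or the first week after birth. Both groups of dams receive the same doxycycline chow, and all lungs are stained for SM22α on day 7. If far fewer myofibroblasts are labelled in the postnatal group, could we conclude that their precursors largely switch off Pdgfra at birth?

This comparison assumes that one treatment reaches two groups equally. If it misses more of one, a difference in access looks like biology. Fetuses are supplied through the placenta, and newborns through milk. Unrecombined postnatal cells, like untraced neurons or partly transfected cells, would be misclassified, and postnatal Pdgfra expression wrongly discounted.

Chow works well in pregnancy, but by one laboratory's account labels newborns poorly, probably because milk delivers too little doxycycline. Draw no conclusion until the postnatal group has been repeated with an intraperitoneal injection of 100 mg/kg per pup on the day of birth, followed by 625 mg/kg chow for the dam until day 7. Stain for PDGFRα too, and establish what fraction of positive cells carry the reporter.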